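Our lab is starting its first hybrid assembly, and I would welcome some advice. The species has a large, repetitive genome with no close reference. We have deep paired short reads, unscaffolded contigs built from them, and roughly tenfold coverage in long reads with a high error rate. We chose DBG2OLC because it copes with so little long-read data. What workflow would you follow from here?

Spend your first effort on deciding which contigs go in. The program detects long-read overlaps through them, and using them all lets repeats and errors confuse it.

1. Plot depth against length, and identify the single-copy band from your longest contigs.
2. Discard contigs outside it, initially those under 50% or over 150% of its central depth, plus those shorter than about 300 bp. Test a lower threshold if heterozygosity or a single-copy sex chromosome is likely.
3. Do not back off because most contigs and over a third of the bases vanish. Your long reads retain that sequence, and cleaner anchors can produce a bigger assembly in longer pieces.
4. Take long reads of at least 1 kb and begin with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Add `LD 0` for every new contig set.
5. Measure N50 and total length against a matching unfiltered run, as this approach is not widely validated.
6. Build the consensus from the same anchors, polish with short reads, and examine BUSCO, proper pairing and depth before trusting any improvement.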